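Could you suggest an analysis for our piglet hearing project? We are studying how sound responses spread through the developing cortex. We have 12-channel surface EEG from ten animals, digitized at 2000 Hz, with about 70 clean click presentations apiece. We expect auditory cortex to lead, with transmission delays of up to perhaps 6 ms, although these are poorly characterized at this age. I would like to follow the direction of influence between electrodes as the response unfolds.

Use a General Linear Kalman Filter, fit it to every click separately, and average the resulting connectivity. That choice matters more than fine tuning. Pooling the clicks into one fit adapts faster but has higher variance, and at your sampling rate with ordinary settings it can produce enough false links to hide the source. Adjusting the order alone is unlikely to cure this.

1. Stay at 2000 Hz, since your timescales are uncertain. Seventy clicks should be ample, as the benefit tends to flatten after a couple of dozen.

2. Multiply the longest delay by the sampling rate to get the order, here 12. Lean slightly higher if information criteria conflict.

3. Start both adaptation constants, for noise covariance and coefficient drift, at 0.02 to 0.05.

4. Transform each click's lag coefficients A_r into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Squared partial directed coherence from electrode j to electrode k is |A_kj|² / Σ_m |A_km|². Average it over clicks and your frequency band.

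5. Test the network directly, because a wrong one can fit the EEG very well. At the auditory electrode's peak, subtract the runner-up's summed outflow from its own. Bootstrap that difference across piglets and look for a 95% interval above zero.

6. Compare the peak time with auditory physiology, allowing for some lag from this approach. Check that expected targets receive more influence than equally distant control electrodes.

Consider pooling only if you establish the delays and precise timing becomes essential. In that case, antialias and downsample to 500 Hz, use three lags, and try constants of 0.02 to 0.05, accepting that very brief interactions may vanish.

These settings rest on limited rat and simulation evidence, so confirm that nearby orders and constants give the same picture in piglets.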